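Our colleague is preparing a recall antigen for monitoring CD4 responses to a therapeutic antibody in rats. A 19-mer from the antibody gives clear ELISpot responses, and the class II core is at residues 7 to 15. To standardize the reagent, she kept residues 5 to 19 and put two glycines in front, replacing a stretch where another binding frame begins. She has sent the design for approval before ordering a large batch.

Restore native residues 3 and 4 before ordering. These positions, P-4 and P-3 relative to the core, can contribute severalfold to potency, and glycines only partly replace them. Losing them could make weak responders look negative. The overlapping frame alone does not justify the change, because its competition may cost less than the lost flank. Use 3 to 19 by default. Since the supporting evidence is limited and comes from mice, titrate it beside the parent and her design, accepting a replacement only if EC50 and maximal response both hold across repeats.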